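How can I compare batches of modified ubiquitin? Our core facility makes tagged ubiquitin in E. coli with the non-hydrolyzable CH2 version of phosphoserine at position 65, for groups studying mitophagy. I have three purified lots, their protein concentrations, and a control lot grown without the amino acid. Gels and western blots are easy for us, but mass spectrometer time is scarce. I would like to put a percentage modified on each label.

A protein bearing this analog can move much more slowly through a Phos-tag gel than either its phosphoserine or its serine counterpart. You might guess from the higher second pKa that it would fall between them and need a lengthy separation. Following that guess can blur the analog band and put too low a number on your label. Here is what I would do.

1. Make reference samples of your tagged ubiquitin in E. coli with serine, phosphoserine and the analog at position 65. Run them next to your lots and the control.

2. Stop early, which matters more than anything else here. The usual starting conditions are 8% Phos-tag gel, 25 mA and about 100–120 minutes, but ubiquitin is small, so adjust the acrylamide and time to keep it on the gel. Pick the earliest stop that gives a tight, clearly separated analog band. If you get a smear, cut the time first.

3. Leave serine and phosphoserine unresolved. Anyone who needs that split will need a separate, longer gel.

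4. Transfer the resolving gel untrimmed. Count the upper band only if it lines up with the analog reference and the control lot lacks it.

5. Report 100 × upper / (upper + lower), using band intensities. Titrate the analog in future cultures, but expect a residual lower band. Good yields prove little, since cells can make full-length product without analog.

6. Check that ordinary SDS-PAGE collapses the two bands into one. Ubiquitin has native phosphorylation sites, so also put wild-type protein from the same cells on the Phos-tag gel.

7. Spend your instrument time on tandem mass spectrometry of the site. Search for analog, phosphoserine, serine and glutamine, since dephosphorylation and amber readthrough can supply the last two.

Support for the high position is still thin and the cause is unknown, so trust your references for the actual spacing. Other phosphonate analogs may behave differently.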